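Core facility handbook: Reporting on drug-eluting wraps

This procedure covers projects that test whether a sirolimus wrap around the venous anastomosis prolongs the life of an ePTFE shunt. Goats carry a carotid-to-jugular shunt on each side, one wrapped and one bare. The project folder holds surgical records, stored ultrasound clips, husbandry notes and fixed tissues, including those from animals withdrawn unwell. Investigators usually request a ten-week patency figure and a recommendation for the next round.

A quick tally of the goats that finished could overstate patency and miss why the others fell ill. Shunts on both sides can choke both jugular outflows in around four weeks, producing brain edema while blood still flows through the grafts.

1. Review each withdrawal for bilateral narrowing, and examine the brain, venous anastomoses and outflow veins. This separates drainage failure from unrelated illness, and hyperplasia from thrombosis.
2. Divide grafts confirmed open at ten weeks by all grafts implanted, for each treatment. Show this beside the survivor figure, because stenosis-related losses are not random.
3. Most importantly, recommend one shunt per goat next round, randomizing treatment and side. An unproven wrap cannot substitute for a healthy opposite jugular.
4. Require weekly imaging of both veins. Bilateral narrowing endangers the brain, so it needs prompt veterinary assessment and closer observation. Head swelling or neurological changes need immediate care.
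5. State that this hazard is poorly quantified and that findings conflict across facilities. Check the stored clips to establish whether it occurs in our animals.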